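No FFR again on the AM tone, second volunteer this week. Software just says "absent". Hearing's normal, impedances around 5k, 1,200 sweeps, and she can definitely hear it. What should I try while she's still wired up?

Get her relaxed and run 3,000 to 4,000 accepted sweeps, because 1,200 often leaves a normal FFR buried in noise. Work in this order:

1. Recline her with her head supported, eyes closed and jaw loose. Reseat the ear tip and use about 75 to 80 dB SPL if your protocol permits, since audible doesn't mean strong enough.

2. Check which frequency the software tests and that the filter passes it. Alternating polarities must be added for the envelope response at the modulation frequency, and subtracted for the carrier.

3. Record the longer run and look at the spectrum yourself. A peak at the modulation frequency in both halves suggests a response, whatever the label says. If you score the carrier, also check the sidebands (carrier plus and minus modulation frequency), skipping mains harmonics, since occasionally a normal response shows only there. Any peak should vanish with the insert tube clamped.

4. If there is still nothing, run 2,000 clicks at 70 dB nHL and look for wave V near 6 ms. If that is missing too, check triggers, electrode inputs and the earphone.

5. If clicks work, try a 1 kHz carrier fully modulated at about 90 Hz, recording Cz against earlobe or nape. Success there points to your original stimulus or its settings.

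Save the individual sweeps before unplugging her. If nothing works, mark the session inconclusive and test someone with a known FFR before booking another volunteer.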